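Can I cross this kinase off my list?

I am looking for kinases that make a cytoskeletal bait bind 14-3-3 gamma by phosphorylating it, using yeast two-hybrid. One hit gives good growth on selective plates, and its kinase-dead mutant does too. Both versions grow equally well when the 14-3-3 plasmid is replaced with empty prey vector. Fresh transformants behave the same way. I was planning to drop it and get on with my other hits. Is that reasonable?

Saving this hit as a possible hidden phosphorylator would send you into mammalian experiments with no evidence of an interaction. Growth with a dead mutant does deserve an "undetermined" label when it depends on the prey, because the kinase might bridge the partners and so conceal its own catalytic effect. Your strains, however, grow just as well with empty prey vector. There is no 14-3-3 fusion to bridge to in those cells, so the growth arises some other way. Record the hit as prey-independent and drop it as you planned.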